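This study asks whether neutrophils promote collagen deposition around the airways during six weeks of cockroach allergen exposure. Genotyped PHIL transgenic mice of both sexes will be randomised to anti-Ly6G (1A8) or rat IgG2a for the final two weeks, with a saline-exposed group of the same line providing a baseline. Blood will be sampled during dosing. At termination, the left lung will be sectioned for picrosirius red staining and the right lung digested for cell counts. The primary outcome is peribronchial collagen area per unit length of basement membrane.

The conventional analysis is to confirm neutrophil removal, compare the two antibody groups and attribute a difference to neutrophils. We will adopt it. That attribution becomes unsafe when allergic lungs contain many eosinophils, which may express Ly6G and decline under 1A8, making an eosinophil-directed comparison necessary. PHIL mice are congenitally deficient in eosinophils, so this source of ambiguity is absent from every group, and no anti-CCR3 arm is planned.

The analysis will proceed in five steps.

1. Neutrophils will be identified as live CD45-positive, CD11b-positive, CD64-negative, Ly6C-intermediate cells, with identity confirmed on cytospins of sorted samples. Surface Ly6G will not define the gate, because antibody bound in vivo would make surviving cells appear absent.

2. Depletion will be reported as 100 × (1 − mean absolute count after 1A8 / mean absolute count after IgG2a). It will be calculated for each blood sampling and for the terminal lung, since neutrophils can rebound during prolonged dosing. Lung CD4 T cell counts will be summarised in the same way.

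3. A reader blinded to allocation will measure collagen, and airway values will be averaged to give one value per mouse. Allergen-exposed isotype animals will be compared with saline animals to establish that remodelling occurred.

4. The primary contrast, 1A8 versus isotype among allergen-exposed mice, will be estimated in a linear model that includes sex, and presented with its 95% confidence interval.

5. Reduced collagen with verified depletion will be taken as evidence that neutrophils contribute to remodelling. If the interval excludes a meaningful reduction, we will report that they did not appear necessary during the final two weeks at the depletion achieved.

Conclusions will be stated for the PHIL line, in which the experiment was performed.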